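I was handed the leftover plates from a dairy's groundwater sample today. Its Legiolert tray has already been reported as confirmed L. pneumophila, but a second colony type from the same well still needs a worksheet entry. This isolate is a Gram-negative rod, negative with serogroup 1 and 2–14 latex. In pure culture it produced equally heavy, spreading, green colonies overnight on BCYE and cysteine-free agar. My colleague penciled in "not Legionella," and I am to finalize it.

A hasty entry of "presumptive L. pneumophila," based only on negative latex and growth without cysteine, would turn an ordinary companion organism into a second suspect strain. I need to consider how it grew.

Those two tests can mislead together when the colonies look like Legionella and growth without cysteine is slower and sparser than on BCYE. Some environmental L. pneumophila do that even after subculture, while reacting with neither latex reagent. If I had such plates, I would keep the isolate presumptive and settle it with mip qPCR or MALDI-MS.

Here I have heavy, spreading, green growth after one night, and removing cysteine made no difference. Legionella normally takes several days to form its ground-glass colonies. This isolate looks more like a pseudomonad, although I will not assign a name from appearance. Since the culture is pure, I can take its behavior at face value.

My colleague's reading stands. I will enter "non-Legionella accompanying organism," describe the growth, and order no further identification. The tray's existing confirmation is unaffected, so the dairy's report needs no change.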